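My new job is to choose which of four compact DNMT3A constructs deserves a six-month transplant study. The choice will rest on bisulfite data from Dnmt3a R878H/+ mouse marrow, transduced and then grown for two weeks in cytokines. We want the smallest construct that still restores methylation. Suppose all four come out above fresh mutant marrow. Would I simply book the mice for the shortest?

First I need an empty-vector arm, transduced, cultured and sorted alongside the four constructs. R878H/+ cells given only vector have more methylation at their hypomethylated regions after two weeks than fresh mutant marrow does. All four could therefore clear my proposed bar while doing nothing, and I could waste six months on a dead construct.

I will score identical regions in every arm and subtract the same-day empty-vector value from each candidate. The transplant mice go to the shortest construct with a reproducible gain above that control.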